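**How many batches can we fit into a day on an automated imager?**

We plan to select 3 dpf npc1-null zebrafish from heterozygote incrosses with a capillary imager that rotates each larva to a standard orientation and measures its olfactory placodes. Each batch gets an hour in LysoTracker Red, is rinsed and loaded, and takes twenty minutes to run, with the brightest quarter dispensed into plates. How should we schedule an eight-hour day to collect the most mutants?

**Best answer**

Variable head angle is the usual worry with automated measurements, but your instrument already orients each fish. The weak point is that measurement follows directly on labelling. When a label is taken up by all and merely lingers in some, brightness says little about identity at first. It also depends on time spent in the queue, since most individuals are fading as they wait.

Your machine would dispense a quarter of each batch regardless, probably including many siblings, especially from early in the run. The daily count would look excellent while overstating your supply of mutants.

Build the day around retention. Freshly stained npc1 mutants are only a shade brighter at 3 dpf, but after about two hours in dye-free water their placodes are still bright and their siblings' have faded. Enlarged lysosomes are the presumed explanation. Give every batch one hour in 1 µM dye, three rinses, and two dark hours in egg water at 28.5°C. The first run then starts just over three hours in. Starting a batch every half hour keeps the waits matched and allows about nine or ten runs.

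That interval comes from sorting by eye, on limited evidence, so check it on your detector. Measure a pilot at one, two and three hours, genotype bright and dim larvae, and fix the wait and threshold by purity and recovery.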